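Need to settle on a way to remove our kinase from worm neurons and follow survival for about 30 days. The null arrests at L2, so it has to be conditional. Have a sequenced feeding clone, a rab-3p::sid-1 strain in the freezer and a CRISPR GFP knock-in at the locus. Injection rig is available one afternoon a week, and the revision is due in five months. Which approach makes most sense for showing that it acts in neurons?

I'd use auxin-inducible degradation, adding a degron to the existing GFP knock-in and crossing in neuronal TIR1. That lets me remove the protein in adults, after the L2 requirement, and watch it disappear. It needs only one small edit, which suits weekly injections.

1. This week, I'll order the CRISPR reagents and request single-copy pan-neuronal and pan-somatic TIR1 strains from the CGC. The minimal degron is about 45 amino acids, so it fits on a single-stranded repair oligo.
2. In weeks 2 to 5, I'll inject Cas9 RNP into 20 to 30 animals per session, sequence the edits and confirm that homozygotes grow normally.
3. By week 9, I should have the crosses done and can check that GFP disappears from neurons but persists elsewhere. TIR1 can cause some degradation without auxin, and if that matters, TIR1(F79G) with about 5 µM 5-Ph-IAA is tighter.
4. I'll start young adults on 1 mM auxin or K-NAA at 20°C, keeping plates dark and replacing them every two or three days. The degron strain with TIR1 and the TIR1-only control each get auxin and vehicle, since auxin itself can affect lifespan. The pan-somatic arm shows how much of the full effect neurons explain.
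5. Three blinded, staggered replicates of about 100 worms per condition should finish by week 17, leaving a month spare. I'll image again around day 10 to confirm that depletion lasts and still spares the gut.

Feeding RNAi is my fallback, so I'll thaw the rab-3p::sid-1 strain now and check its genotype. It needs a sid-1 null background, because otherwise the gut and other tissues still respond. Even then, rab-3 transgenes can turn on in the intestine from about day 5 of adulthood, so knockdown could include the gut for most of the assay. Neuronal knockdown is also often partial, so a negative result would say little. I'd cross in the GFP allele and measure it in both neurons and gut on days 1, 5 and 10.

If I have no edit by week 6, RNAi becomes the main experiment. If the kinase is expressed in the gut, I'd then add intestine-only RNAi in an rde-1 mutant rescued with nhx-2p::rde-1. A similar survival effect there would leave the neuronal claim unproven, while no effect despite verified knockdown would strengthen it. If the edit works, RNAi provides supporting evidence for the degron result.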